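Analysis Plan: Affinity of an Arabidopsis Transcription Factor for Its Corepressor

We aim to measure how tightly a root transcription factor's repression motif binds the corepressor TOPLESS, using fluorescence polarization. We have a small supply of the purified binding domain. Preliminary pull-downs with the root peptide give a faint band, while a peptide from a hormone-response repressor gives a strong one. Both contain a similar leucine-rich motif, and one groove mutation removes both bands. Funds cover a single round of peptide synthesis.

Polarization readings arise from a mixture of fast-tumbling free tracer and slow-tumbling bound tracer. A useful signal therefore needs a soluble tracer that binds at affordable protein concentrations. A labeled root peptide could fail on both counts, leaving us without a measurement.

We will instead label the hormone-response peptide, retaining the boundaries used in the pull-downs, and order the root peptide unlabeled. Band strength is only rough evidence of affinity, so we will check tracer solubility and measure its Kd by protein titration before proceeding.

Total protein will be Kd × f/(1 − f) + f × L, with bound fraction f set to 0.5 and L denoting total tracer. We will titrate root peptide to about twenty times its expected inhibition constant, widening the range if necessary. We will accept only a sigmoidal fall toward free-tracer polarization.

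Affinity will come from the full competitive equilibrium, because IC50 overstates the inhibition constant. Calorimetry will provide a label-free check if protein remains. We will interpret displacement as mutually exclusive binding, without claiming identical contacts.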